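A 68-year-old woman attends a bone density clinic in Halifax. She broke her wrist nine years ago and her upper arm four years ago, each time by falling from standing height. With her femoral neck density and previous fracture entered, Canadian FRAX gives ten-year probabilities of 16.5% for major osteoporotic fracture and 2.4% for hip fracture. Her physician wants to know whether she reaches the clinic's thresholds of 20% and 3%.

**1. Does she reach either threshold?**

She reaches both. FRAX ignores the number and site of earlier fractures, and runs low for histories like hers even with bone density. After two or more clinical low-trauma fractures, all over two years old, multiply major osteoporotic probability by 1.3 and hip probability by 1.7. Skull, neck, hand, ankle and foot fractures do not count. Her estimates become about 21.5% and 4.1%.

**2. Suppose the same scores followed just one old fracture. What would change?**

A clinical vertebral fracture would still raise the first estimate to 21.5%, while hip risk would stay at 2.4%. Any other single fracture, even of the hip, would leave both scores as printed. Had she broken both a vertebra and her wrist, the first answer would stand, because 1.3 is never applied twice.

**3. How firm are the revised figures?**

They are approximate. The multipliers lack external validation, the hip one is imprecise, and they may overstate risk after exactly two fractures. Record the original scores alongside them.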